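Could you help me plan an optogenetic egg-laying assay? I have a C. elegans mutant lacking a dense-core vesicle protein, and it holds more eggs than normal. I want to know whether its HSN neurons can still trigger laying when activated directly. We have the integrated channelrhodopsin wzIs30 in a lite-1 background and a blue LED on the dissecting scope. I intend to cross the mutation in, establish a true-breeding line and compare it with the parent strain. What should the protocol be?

Build that line, but use it to supply fathers, and assay animals with one copy of the transgene. Some wzIs30 homozygotes develop abnormal HSNs, and a small percentage are visibly egg-laying defective, whereas HSNs in heterozygotes look normal. This comes from watching animals at the bench and has not been quantified, but it should set your design.

Sharing the transgene between strains cancels the damage only if both suffer equally. Whether any mutant suffers more is unsettled, and if yours does, you could mistake a developmental problem for failed secretion. Discarding bloated homozygotes beforehand works in some experiments, but your mutation itself causes egg retention, so you would also be selecting against its phenotype.

1. Keep four strains: lite-1 with and without homozygous wzIs30, and your mutant plus lite-1 with and without homozygous wzIs30. Both parents of a cross must be homozygous for every mutation involved.
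2. At 20°C, mate transgenic males to nontransgenic hermaphrodites of the matching background. Progeny showing the transgene's fluorescent marker must be cross progeny with a single copy.
3. Dilute 100 mM all-trans retinal in ethanol to 0.4 mM in OP50 culture. Seed 200 μl per 60 mm NGM plate and grow for 24 hours at 25–37°C. Prepare plates without retinal as well.
4. Transfer marker-positive late L4 hermaphrodites of each genotype to both kinds of plate.
5. After 24 hours, count the eggs each animal lays during 60 seconds of 470 nm light at 3.2 mW/cm². One copy evokes laying reliably in controls.
6. Set up new crosses for every repeat, because heterozygotes left to self produce homozygotes again.

Start the two nontransgenic partner stocks now, and make your main comparison between mutant and control cross progeny fed retinal.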